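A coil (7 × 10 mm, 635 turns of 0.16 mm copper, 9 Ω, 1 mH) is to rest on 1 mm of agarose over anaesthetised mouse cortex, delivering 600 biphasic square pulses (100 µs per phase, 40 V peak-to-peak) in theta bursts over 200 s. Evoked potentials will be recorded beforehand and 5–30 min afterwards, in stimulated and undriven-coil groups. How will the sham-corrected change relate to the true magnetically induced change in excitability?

An undriven coil matches pressure, surgery and anaesthetic drift, but it produces no heat, so warming would not cancel. Its size can be estimated. The drive is ±20 V and the time constant, L/R, is about 110 µs, so current peaks near 1.3 A. Each pulse dissipates roughly 1–1.5 mJ, giving about 0.8 J in total, or 4 mW on average.

The resistance implies about 10 m of wire, or roughly 2 g of copper with a heat capacity of 0.7 J/K. Even with no heat loss, the coil would warm by only about 1 °C. Beneath agarose, perfused cortex should warm by a few tenths of a degree at most, and this would be fading before recording resumes. A lasting thermal change in excitability would probably require sustained warming of a degree or more.

Clicks and vibration are also absent from the sham. However, forces in this small coil at about an ampere are weak, and are unlikely to produce lasting plasticity through agarose in an anaesthetised animal.

The sham-corrected change should therefore closely approximate the true magnetically induced change at 5–30 minutes, with no material thermal bias.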